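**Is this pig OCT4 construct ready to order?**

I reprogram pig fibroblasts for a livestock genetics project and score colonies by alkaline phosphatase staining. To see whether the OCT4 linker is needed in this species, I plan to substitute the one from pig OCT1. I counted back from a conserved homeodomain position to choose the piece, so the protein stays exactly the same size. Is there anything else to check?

Yes, check the basic cluster at the homeodomain's start. If the donor's is longer, counting back labels its first residue as linker. One stray arginine may turn a partly active chimera into an inactive one.

Highlight each parent's whole arginine and lysine run. Line up their first and last residues, leaving a gap within the shorter run. Stop OCT1 before its run and restart OCT4 at the beginning of its own, whatever size results.

Support comes from just one mouse protein pair, so compare constructs with and without any doubtful residue at matched expression.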